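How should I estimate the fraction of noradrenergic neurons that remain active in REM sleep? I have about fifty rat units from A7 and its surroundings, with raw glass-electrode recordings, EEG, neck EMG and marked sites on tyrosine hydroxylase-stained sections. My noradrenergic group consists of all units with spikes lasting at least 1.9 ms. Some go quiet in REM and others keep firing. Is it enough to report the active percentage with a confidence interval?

That percentage depends above all on which cells enter the group, so rebuild the group first. An ordinary spike can exceed 1.9 ms just by being stretched throughout. If such cells fire during REM, they will look like a REM-active noradrenergic subpopulation. Adding a notch requirement would create another problem by excluding many plausible noradrenergic cells. The more useful feature is a trough that arrives unusually late for the length of the first phase.

Start by hiding the state-related firing rates. Pass all recordings, including those you rejected, through the same 0.3–3 kHz filter, and display each average with its main peak pointing up.

Using a consistent onset, measure the time to the zero crossing after the peak (D2) and to the trough that follows (D3). Divide D3 by D2 to remove the overall stretch. Ordinary units should give roughly 1.5, which is a check on your landmarks.

Next, graph D3 against D2 and look for points above the narrow line formed by ordinary units. Draw a histogram of the ratios too. Candidates lie above about 1.7, but this boundary rests on limited evidence, so place yours in the gap you actually see. Without a gap, report that the waveforms do not support a split.

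Keep candidates whose marked sites sit among tyrosine hydroxylase-positive neurons, whether or not they have notches, and class everything else as other. Waking discharge around 1 Hz with an interval coefficient of variation no greater than 0.5 is supporting evidence. Never exclude a cell for firing in REM, as that would predetermine your answer.

Check that each ratio stays on the same side of the boundary across states and firing rates. Then calculate your percentage and interval, and show how they change when borderline units switch groups. Describe the cells as putative, since proving that a REM-active cell is noradrenergic calls for juxtacellular labeling.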